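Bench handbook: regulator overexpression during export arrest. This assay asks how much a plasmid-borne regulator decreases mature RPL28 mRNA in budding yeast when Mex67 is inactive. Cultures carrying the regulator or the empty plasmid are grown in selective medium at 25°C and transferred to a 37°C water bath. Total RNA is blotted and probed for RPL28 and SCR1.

1. Use mex67-5 rrp6Δ cells. With Rrp6 present, arrest alone can strip away the mature transcript and conceal the regulator's effect.
2. Pilot the empty plasmid at 15, 30, 60 and 120 minutes. Take the first point with little pre-shift mRNA left and ample spliced signal, because prolonged heat also depletes it.
3. Confirm that this signal exceeds that in mex67-5 alone, since the rescue is not consistent between laboratories.
4. Report 1 − S(regulator)/S(empty), where S is spliced RPL28 over SCR1. Use matched harvests so that both samples experience the same arrest.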